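Anyone who swaps the recognition domain of a plant immune receptor would expect its old partner to stop coming down with it from a leaf extract. The partner can still appear, although it triggers no response, because the rest of the receptor supports the association. A successful swap then looks like a failure.

Cell biologists meet something similar with a fragment of the protein Alix, which holds the viral protein Gag at two sites. A mutation can break one contact while the other keeps the binding test positive, so the damage goes unseen. Both assays report an end result that has two possible sources.

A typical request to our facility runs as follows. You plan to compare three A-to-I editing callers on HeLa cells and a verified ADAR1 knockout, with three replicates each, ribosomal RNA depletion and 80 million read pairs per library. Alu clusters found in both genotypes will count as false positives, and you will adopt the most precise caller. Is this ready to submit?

Your scoring also assumes that the signal has a single source. Deleting ADAR1 is like breaking one contact, the mismatches are the persisting band, and ADAR2 is the contact that holds. Real editing would be counted as error, understating precision and penalising the most sensitive caller. Unlike the plant receptor's unproductive association, this leftover signal is exactly what you want to detect.

An ADAR1 knockout is not an editing-free control. Even in non-neural cells, ADAR2 can keep up nearly half of clustered Alu editing, across most edited transcripts and mainly in the introns that your libraries retain. Other labs report mixed results, so measure it in your cells.

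Please add three replicates of an ADAR1/ADAR2 double knockout. Count a cluster as true if its editing drops there by at least 85%, false if it is essentially unchanged, and otherwise ambiguous. Also call clusters afresh in each knockout. Any excess of A-to-G and T-to-C over C-to-T and G-to-A shows surviving editing, and should vanish in the double. Keep the single knockout for measuring ADAR1 dependence.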